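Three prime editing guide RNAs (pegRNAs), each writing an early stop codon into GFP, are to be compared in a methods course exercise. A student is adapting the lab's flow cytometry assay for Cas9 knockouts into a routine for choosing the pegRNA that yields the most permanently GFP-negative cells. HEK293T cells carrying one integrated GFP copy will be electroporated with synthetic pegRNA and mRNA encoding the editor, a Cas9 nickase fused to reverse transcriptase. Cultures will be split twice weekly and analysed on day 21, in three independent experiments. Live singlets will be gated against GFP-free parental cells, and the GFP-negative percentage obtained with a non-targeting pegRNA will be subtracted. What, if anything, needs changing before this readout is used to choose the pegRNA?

I need the readout to rank pegRNAs by lasting loss of GFP, so I should consider what else could make a cell dark, or keep an edited cell bright.

The editor can sit on the GFP gene and obstruct transcription without editing it, and a pegRNA might also pair with the transcript. Either effect could differ between guides and escape the non-targeting control. But both reagents are delivered as RNA, which should decay within days. Three weeks of growth leaves ample time for expression to recover, and also dilutes leftover GFP in edited cells to a negligible level.

The nickase can cause indels, and the reverse transcriptase can copy part of the scaffold into the target. Some dark cells may therefore lack the intended stop codon. That would matter if I were measuring precise editing, but these changes are heritable, and the stated goal is permanently negative cells. They belong in the count.

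Electroporation and synthetic RNA can stress or kill cells. Acute effects should be over by day 21, and dead cells are excluded. I see no reason for GFP loss to give one guide's knockouts a substantial growth advantage over another's. Delivery may vary, but the three independent experiments will show whether the ranking repeats.

The integrated gene could also silence spontaneously. The non-targeting culture has the same editor, handling and age, so it estimates that background. Subtraction slightly understates editing among the initially bright cells, but with a shared background it scales all three results equally and preserves their order.

Finally, with one GFP copy, no second allele can hide a knockout. An early stop should leave a fragment unable to fluoresce, and if readthrough or restarted translation did keep cells bright, the parental gate would rightly count that against the guide.

None of these undermines the choice being made. I would run the assay as planned and choose the pegRNA with the highest background-subtracted GFP-negative percentage across the three experiments.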